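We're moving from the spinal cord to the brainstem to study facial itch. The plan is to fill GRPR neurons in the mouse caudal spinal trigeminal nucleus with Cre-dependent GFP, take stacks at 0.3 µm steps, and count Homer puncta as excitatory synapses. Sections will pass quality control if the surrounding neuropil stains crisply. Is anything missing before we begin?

Your quality test looks at different cells from the ones you'll measure. Since detection can vary with cell type, such a control can pass while the target goes undercounted.

On spinal GRPR neurons, many synapses have barely detectable Homer amid well-stained neighbours, even with normal Homer1 mRNA. This is unexplained, and may or may not extend to your nucleus. If it does, you'll underestimate these cells' excitatory input.

Inspect the filled spines themselves in a trial animal, and keep Homer only if they consistently hold clear puncta. Otherwise, inject Cre-dependent PSD95-tagRFP virus together with the fill, taking the spinal interval of roughly 18 days as a starting point. Count tagged puncta on dendrites carrying both labels. Stain some of those sections for Homer too, and score the proportion of tagged sites lacking it to estimate what the antibody misses.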